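# After Agrobacterium infection, the wounded organ may be the wrong one to sample

When you wound a seedling to help gene delivery, expression can appear far from the cut. In three- to five-day-old ice plant (*Mesembryanthemum crystallinum*) seedlings co-cultivated with *Agrobacterium tumefaciens* EHA105 carrying pBISN1, removing the root tip increases the share of seedlings that stain blue for the vector's GUS reporter. Yet the roots show no staining. Expression appears mainly in the cotyledons (seed leaves) and less often in the hypocotyl (seedling stem).

Because cutting the root helps, it is natural to harvest roots for a transgene assay. Doing so risks making a successful transformation look like a failure and sending you off to troubleshoot a construct that works.

One possible reason is that wound compounds stimulate the bacteria, while each tissue's susceptibility determines where expression occurs. Alternatively, roots may receive the DNA but express this reporter too weakly to stain. Either way, choose tissue by where you can detect expression.

The pattern depends on age. Seedlings wounded and infected at seven days rarely stain, and then only in the hypocotyl, so harvesting their cotyledons would miss the signal. Whether the pattern holds for other plants, *A. tumefaciens* strains, promoters or wound sites, or for more sensitive assays such as RT-PCR, isn't established. Roots are a reasonable sample with *A. rhizogenes* A4 or A8196 carrying pCAMBIA1303, where both roots and cotyledons of wounded three-day-old seedlings stain one to two days after co-cultivation.

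For transient expression with EHA105 in ice plant:

- **Infect three- to five-day-old seedlings with their root tips removed.** This raises the overall staining rate, though it does not give root staining. Workable conditions are bacteria induced in acidic AB-MES medium with 200 µM acetosyringone and resuspended in Murashige and Skoog medium at 2.5 × 10⁹ cfu/mL. Co-cultivate for two days, then wash and allow one day of recovery with the antibiotic timentin.
- **With another construct or assay, compare organs before a large harvest.** Split one infected batch into cotyledons, hypocotyls and roots, and run your intended assay on equal amounts of each to find the strongest signal. Use a readout that leftover bacteria cannot produce, such as activity from intron-containing GUS or a spliced transcript.

By default, try cotyledons first in these three- to five-day-old seedlings, and do not treat a negative root sample as evidence that transformation failed.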